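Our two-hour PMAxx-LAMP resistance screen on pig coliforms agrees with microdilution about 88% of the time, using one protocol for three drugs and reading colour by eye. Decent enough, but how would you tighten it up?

I'd start by giving each drug its own dye and exposure conditions. PMAxx reports membrane damage, so on its own it suits beta-lactams much better than tetracyclines or fluoroquinolones, which can stop growth while leaving membranes intact.

1. Split the disagreements by drug and direction, and repeat their MICs. Errors near the breakpoint may be reference variation, while clustering under one drug shows where to work.
2. Test each drug with and without Gram-negative enhancer, using three resistant and three susceptible isolates. With ampicillin, enhancer can make resistant E. coli look susceptible, while with tetracycline, omitting it can make susceptible cells look resistant. Your strains and drugs may differ, so keep whichever condition silences only the susceptible isolates.
3. Try 30, 60 and 90 minutes of exposure at the breakpoint and twofold either side. If drugs that don't lyse cells still separate poorly, compare growth against a drug-free tube, allowing longer if needed.
4. Standardise the inoculum with log-phase cultures, since starting load shifts the colour change. Start near 10⁷ CFU/mL for short dye assays, or 5 × 10⁵ for growth comparisons.
5. Read fluorescent LAMP in real time and use the delay relative to each isolate's drug-free control. Without an instrument, photograph tubes every five minutes under fixed lighting and apply a hue threshold.
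6. Include drug-exposed resistant and susceptible controls in every run, since live and heat-killed controls alone miss the enhancer errors. Add no-template controls and keep finished tubes closed, because carryover can mimic resistance.

Then lock the cutoffs and test fresh isolates blind, sending borderline results to microdilution. Aim for at least 90% agreement per drug, and track false susceptible calls separately because they matter most.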